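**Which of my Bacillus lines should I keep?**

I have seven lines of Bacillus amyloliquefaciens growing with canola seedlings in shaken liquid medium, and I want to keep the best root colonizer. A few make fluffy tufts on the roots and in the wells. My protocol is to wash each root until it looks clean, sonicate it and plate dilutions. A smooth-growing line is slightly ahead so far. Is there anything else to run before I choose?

Test how well each line moves from a colonized seedling to a sterile one. Colonize at least six seedlings per line for two days, dip each twice, slowly, and put it in fresh medium next to an uninoculated plant. Add nothing else. After two more days at roughly 90 rpm, dip the new root the same way, sonicate until counts stop rising, and plate.

This matters because your tufts may be root biofilm. Washing until the root looks clean can throw away most of a tufted line's population, including loose aggregates that may help it settle elsewhere. Your current leader might simply be the hardest to wash off.

Repeat your direct counts on a parallel set using only those two dips, even if tufts remain, and take pictures of extra roots before and after. Compare the lines by average log CFU per millimeter in each test. If one wins both, keep it. If the winners differ and the pictures show substantial stripping, put more trust in the transfer test. Direct counts can be enough if little comes off, or if firm attachment is what you actually want.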